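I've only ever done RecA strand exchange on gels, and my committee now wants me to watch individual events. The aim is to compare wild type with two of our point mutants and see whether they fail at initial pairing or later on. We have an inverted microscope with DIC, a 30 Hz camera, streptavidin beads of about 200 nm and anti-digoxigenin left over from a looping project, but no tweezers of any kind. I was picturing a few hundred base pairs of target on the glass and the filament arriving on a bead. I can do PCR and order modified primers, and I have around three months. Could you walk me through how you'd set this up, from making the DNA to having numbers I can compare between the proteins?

I'd use tethered particle motion, which needs no tweezers. Pairing captures a bead, and completed exchange leaves it permanently tethered. Give the target single-stranded tails, which probably ease invasion, because short blunt duplexes tend to exchange poorly in this assay.

1. Amplify about 400 bp with 5′ digoxigenin on one primer and phosphate on the other, then digest the phosphorylated strand with lambda exonuclease. The remaining strand must be complementary to the invader, or exchange releases the bead.
2. Make the biotinylated invader likewise, and an outgoing strand using nested primers. Gel purify, then anneal the outgoing and digoxigenin strands, leaving 35 to 40 nucleotides exposed at each end. Gel purify again, since bare anchors can capture beads.
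3. Coat the glass with 20 µg/ml anti-digoxigenin, block with BSA and add about 1 nM target. First tether a digoxigenin/biotin duplex to calibrate the product's motion.
4. Couple the invader sparsely to beads. Add 2 µM RecA for ten minutes at pH 7.5 with 10 mM magnesium acetate, 2 mM ATP and regeneration.
5. Introduce the beads, stop the flow and record for 20 minutes at constant temperature, subtracting drift using stuck beads.
6. Wash out RecA and ATP, and count survivors with product-like motion.

Compare capture rate, dwell time and fraction completed over three days per protein, against heterologous and no-RecA controls. Fewer captures suggest defective pairing, provided the mutant binds ssDNA normally, while normal capture with fewer completions points later. Annealing to the tails could mask a pairing defect, so cross-check with a blunt target at pH 6.5, which favours RecA nucleation, recording about three times as many encounters.

Allow a month for wild type, and pool fields because completions may be scarce. If they stay too rare, bulk FRET pairing and displacement assays can separate the steps.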